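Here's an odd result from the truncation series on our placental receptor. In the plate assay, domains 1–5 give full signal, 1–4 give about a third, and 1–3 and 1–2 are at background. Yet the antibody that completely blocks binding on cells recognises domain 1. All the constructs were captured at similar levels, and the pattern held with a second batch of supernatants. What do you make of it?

My best bet is that domain 1 carries the binding site, but the shorter constructs hold it too close to the plate for ligand to reach. Assuming you capture through the C terminus, domains 2–5 act as a stalk, which would explain the graded loss despite equal capture.

The next possibility is that domains 4 and 5 really contribute, through a second contact or by dimerising the receptor. A blocking antibody can act sterically, so its epitope needn't be the whole site. Less likely, the truncations are misfolded, which capture through a tag wouldn't reveal.

The quickest test is competition in solution. Preincubate ligand with a titration of purified 1–2, 1–3 or 1–5, up to low micromolar, then add it to immobilised 1–5, blocking spare capture sites first. Similar inhibition by all three means the problem is presentation. In that case, put the short fragments on a rigid, unrelated spacer such as CD4 domains 3 and 4, aiming for roughly the native length, and include a spacer-only control.

If they compete poorly, check folding by size exclusion and non-reducing SDS-PAGE, and move the boundaries if you see aggregates. If they look healthy and the receptor is a homodimer, immobilise them alongside 1–5 for SPR before more cloning, since a fragment can fail on plates yet bind well on a chip. Failing that, map by swapping domains within the full-length ectodomain, which keeps the height constant. Include 2–5 in the next round too, as it directly tests whether domain 1 is needed.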